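A cell biologist would naturally assume that a drug present throughout an infection does at least as much as one added midway. Yet a blocker of compartment acidification can leave final virus yield normal on the first schedule and cut it sharply on the second, possibly because cells adjust during long exposure.

A psychologist might likewise expect each new mood-inducing clip to sway decisions as much as the first. Reported mood does keep responding, but the effect on decisions shrinks, and nobody knows why. In neither case does maintaining the treatment maintain its consequence.

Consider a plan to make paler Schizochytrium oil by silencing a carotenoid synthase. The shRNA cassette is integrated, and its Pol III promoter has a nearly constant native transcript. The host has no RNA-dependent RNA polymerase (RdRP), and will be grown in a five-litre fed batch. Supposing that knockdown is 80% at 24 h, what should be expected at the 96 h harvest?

This forecast also extends a young response across a long exposure, over which effects tend to diminish. The hairpin corresponds to the ever-present blocker, the steady promoter to the reassuring mood ratings, and target repression to the decisions. An answer of 80% would overstate late silencing and could promise paler oil than the process delivers.

The resemblance is one of pattern only. Knockdown in Schizochytrium declines as the culture ages, and the proposed explanation is a lack of signal amplification by RdRP. Supplying the fission yeast enzyme improves 96 h knockdown by about 20%, which serves as a stand-in for the loss. Read as percentage points, it gives 0.80 − 0.20 = 0.60. Read as a relative gain, it gives 0.80/1.2 ≈ 0.67. Quote 60–67% as a provisional estimate, and test the colour prediction from 45% to 75%. If acceptance of the oil depends on where the value falls, measure it at 96 h in three independent transformants.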